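Adding liquid to a specimen can loosen whatever is lightly attached to it. Microscopists meet this with the immune cells lining the cavities of an embryonic mouse brain. Having no tissue around them, the cells drift off during preparation and staining, and counts come out low unless slices are first covered in gel. Exposed objects often need support before they get wet.

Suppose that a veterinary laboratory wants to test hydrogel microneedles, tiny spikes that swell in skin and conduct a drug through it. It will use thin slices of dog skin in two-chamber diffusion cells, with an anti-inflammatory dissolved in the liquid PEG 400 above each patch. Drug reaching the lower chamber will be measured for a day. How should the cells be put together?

The patch, like those immune cells, sits unsupported on a surface about to be flooded, and any movement will silently change what is measured. On pig skin, needles can come out even under a mesh weight, stay unswollen and deliver nothing. Dog skin warrants the same suspicion, since a useful drug could be dismissed.

A gel cover would obstruct the drug, so use a rigid open grid. Lay it over the inserted patch and a surrounding spacer, initially 0.5 mm thick to permit swelling. Clamp everything together, then add the liquid. A day-long trial should end with the needles swollen and embedded.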